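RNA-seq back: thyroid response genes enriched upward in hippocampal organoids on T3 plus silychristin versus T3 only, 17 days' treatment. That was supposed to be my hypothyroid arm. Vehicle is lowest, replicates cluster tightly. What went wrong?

Probably nothing failed technically. Vehicle being lowest shows that T3 worked, and chronic silychristin plus T3 can raise thyroid response genes in cortical-type organoids. Yours may be doing the same. I'd consider these causes, in order:

1. MCT8 is blocked, but T3 still enters, perhaps through LAT1 and LAT2. Sparing or retention might explain the rise, though that is unsettled. Measure T3 in washed organoids, and in medium 48 hours after a complete change, with cell-free controls. Reduced depletion without tissue loss supports inhibition.
2. The tissue adapted or changed composition over 17 days. Check your data for lower DIO3, increased alternative transporters such as SLC16A10 and SLC7A5, and shifts in progenitor, neuronal and glial markers.
3. The arms were swapped or dosed differently. Tight clustering doesn't exclude this, so check the records and make both media from one T3 mix next time.

Start with the existing data, then compare vehicle, T3, silychristin and both by depletion. Use HR and KLF9 qPCR only as support, since even short exposures may not lower them. Include T3 plus iopanoic acid as a positive control. By LC-MS/MS, deiodinase inhibition should favour 3,3′-T2 over 3′-T1, while transport inhibition should leave their balance unchanged. Induction by silychristin in hormone-free medium suggests an off-target effect.

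For a dependable hypothyroid arm, reduce or omit T3 using a T3-free supplement. Your vehicle group may already provide that comparison.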